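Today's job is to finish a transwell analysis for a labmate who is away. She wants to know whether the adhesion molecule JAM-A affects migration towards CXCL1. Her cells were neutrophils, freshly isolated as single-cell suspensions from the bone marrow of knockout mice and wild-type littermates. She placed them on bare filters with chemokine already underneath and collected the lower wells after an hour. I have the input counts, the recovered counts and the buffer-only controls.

A hasty verdict would wrongly reject these data because an adhesion knockout was tested without any time to settle. That objection belongs to cells that normally sit in a connected layer. Dissociating them, or plating them thinly, deprives the controls of the junctions that hold them back, and they can then migrate as much as the mutant. For those cells I would seed densely and starve on the filter before introducing attractant.

Here the starting material is a suspension of neutrophils, which crawl individually and do not build a junctional sheet with one another. Loading them straight away took no such restraint from the wild type. A night without serum would mainly cost these short-lived cells their viability.

Her design suits the question, and I'll analyse it as it stands. I'll express recovered cells as a fraction of input, check that CXCL1 drew more than buffer did, and compare each knockout with its same-day littermate, treating the mouse as the replicate. My summary will describe the outcome as chemotaxis of individual neutrophils across a bare filter.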